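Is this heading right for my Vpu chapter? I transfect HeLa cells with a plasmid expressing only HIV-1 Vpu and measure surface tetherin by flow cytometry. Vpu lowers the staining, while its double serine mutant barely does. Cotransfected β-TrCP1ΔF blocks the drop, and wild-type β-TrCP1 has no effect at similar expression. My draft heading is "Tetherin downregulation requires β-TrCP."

For now, write "Tetherin downregulation requires an intact motif and is blocked by a motif-binding receptor fragment." Your two perturbations disable one site, shutting out anything that binds there. Wild-type β-TrCP1 might simply let go sooner, although that is untested.

To earn the stronger heading, silence each paralog and then both, using independent siRNAs. Verify depletion, and check that Vpu-driven degradation of coexpressed CD4 fails. Within each condition, divide staining with Vpu by staining without it, then compare with one and with the control-siRNA ratio. Blot total tetherin separately.

Most importantly, knock out both paralogs, add β-TrCP2 back, and run Vpu beside its mutant throughout. If Vpu's advantage vanishes and returns on add-back, the motif-dependent activity needs the ligase. An advantage that remains supports a ligase-independent role.

Survival after siRNA earns only "persists after knockdown," even with CD4 degradation blocked. Vpu can withstand knockdown, yet knockout can remove nearly all its motif-dependent activity. Labs disagree for unknown reasons, so test your own HeLa stock.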